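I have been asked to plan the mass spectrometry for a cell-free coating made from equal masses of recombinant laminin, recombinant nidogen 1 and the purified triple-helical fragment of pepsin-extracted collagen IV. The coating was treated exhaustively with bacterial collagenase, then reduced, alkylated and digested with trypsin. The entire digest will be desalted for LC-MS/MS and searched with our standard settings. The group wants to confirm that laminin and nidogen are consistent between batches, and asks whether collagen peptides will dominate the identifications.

My first thought is that collagen will be a small hit. Collagenase cuts the helix into short pieces whose ends do not fit trypsin's rules, so our search will miss most of them.

When would that reasoning mislead me? It fails for whole digests of native basement membranes such as those of retinal vessels, where collagen IV stays among the leading signals. The likely, though untested, reason is that its globular NC1 domains survive collagenase and then give intense tryptic peptides.

This coating, however, was made with the purified helical fragment. It has no NC1 domains, and there are no cells to deposit full-length collagen. My first expectation therefore stands, and laminin and nidogen should supply most of the identified matrix signal.

I will inject equal peptide amounts in triplicate, search with trypsin specificity and sum peptide peak areas for each protein. After excluding the added enzymes and contaminants, I will compare the laminin-to-nidogen ratio between batches. I will also tell the group that a faint collagen signal cannot show how much collagen the coating held.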